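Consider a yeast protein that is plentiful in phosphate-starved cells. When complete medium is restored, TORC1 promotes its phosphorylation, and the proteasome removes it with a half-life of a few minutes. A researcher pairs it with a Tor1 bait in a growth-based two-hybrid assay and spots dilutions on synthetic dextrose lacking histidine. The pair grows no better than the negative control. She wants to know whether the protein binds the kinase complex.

A visible spot requires both reporter activation and cell division. Activation depends on the amount of bait bound to prey, which, when prey is scarce, is roughly proportional to the prey level P. At steady state, P = s/(k + µ), where s is the synthesis rate, k the degradation rate constant and µ the growth rate.

Nutrients make k large, so P can fall below detection despite good binding. We must therefore reduce k while preserving µ. Rapamycin lowers both, because TORC1 also drives growth, and a dose that spares µ may leave k high. It also perturbs this bait. Proteasome inhibition acts after phosphorylation and can lower k while colonies still form.

It follows that the agar should contain a proteasome inhibitor and something to aid its entry. Add 75 µM MG-132, 0.003% SDS and 0.5% DMSO at 55°C, and pour comparison plates without MG-132. After three days at 30°C, look for growth above the negative control under reporter selection, with equal growth without it.

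The derivation does not fix the dose, which has had little testing, so verify by immunoblot that P rises. Other proteins will rise too, so confirm binding independently.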